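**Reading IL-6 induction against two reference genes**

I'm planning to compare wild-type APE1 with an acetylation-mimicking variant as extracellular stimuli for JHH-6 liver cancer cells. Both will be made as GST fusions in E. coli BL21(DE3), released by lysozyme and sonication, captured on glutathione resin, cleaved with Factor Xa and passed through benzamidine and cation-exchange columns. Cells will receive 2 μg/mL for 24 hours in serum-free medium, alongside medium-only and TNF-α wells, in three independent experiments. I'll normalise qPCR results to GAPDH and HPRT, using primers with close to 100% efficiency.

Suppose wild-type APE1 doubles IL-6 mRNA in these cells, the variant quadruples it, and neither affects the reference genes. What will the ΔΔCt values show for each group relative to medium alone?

Let's follow the signal from the protein onwards. Lysis releases endotoxin and bacterial proteins alongside APE1, and any that reach the cells could induce IL-6 themselves. Most wash through the glutathione resin, benzamidine removes Factor Xa, and negatively charged endotoxin largely passes through the cation exchanger. Some may cling to APE1, but serum-free medium lacks the added LPS-binding protein and soluble CD14 that sensitise cells to traces. To shift a result by one cycle, that residue would have to double IL-6 itself. That seems unlikely here, and we are taking the inductions as APE1's own, though an endotoxin assay would support that attribution in real preparations.

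Next we follow the mRNA. Some is lost in extraction and some never becomes cDNA, but shared losses cancel against GAPDH and HPRT, and consistent transcript-specific losses cancel against medium alone. With near-perfect amplification, each doubling then brings the IL-6 threshold one cycle earlier.

Subtracting the mean reference Ct, and then the medium-only ΔCt, we should see ΔΔCt values of 0 for medium, about −1 for wild-type APE1 and about −2 for the variant, giving fold changes of 1, 2 and 4. TNF-α should also be negative, by an amount we cannot predict from these figures.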